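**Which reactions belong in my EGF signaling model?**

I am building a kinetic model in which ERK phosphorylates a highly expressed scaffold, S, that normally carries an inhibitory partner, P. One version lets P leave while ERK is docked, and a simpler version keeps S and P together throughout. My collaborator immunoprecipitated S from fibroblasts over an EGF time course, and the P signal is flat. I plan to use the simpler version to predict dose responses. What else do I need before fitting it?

**Best answer:** You need P/S measured in an ERK pulldown, because both versions can predict the flat line you have.

Your collaborator's readout covers all cellular S. Its fractional decrease is about f × d, with f the share of complexes docked to ERK and d the share of those that shed P. Try f = 0.01 in your model. Moving d all the way from zero to one shifts the curve by 1%, far below blot noise. Those data leave the disputed reaction essentially unconstrained.

Here is what to request.

1. Run a pilot with an antibody against total ERK, making sure that S remains attached in the chosen detergent with phosphatase inhibitors present. Milligram quantities of lysate may be necessary.
2. Divide the fraction of input S recovered by the fraction of ERK recovered. Treat this as a lower bound on f, since washing strips some away.
3. Precipitate ERK at each time point and blot for ERK, S and P. Image faint eluates separately from inputs.
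4. Check that the signals beat IgG and that inputs stay level. An S knockout should eliminate P if it arrives through the scaffold.
5. Calculate P/S and S/ERK. A decline in the first with the second stable supports changed composition. If S and P decline together, adjust docking in the model.
6. Repeat with an ERK inhibitor to test dependence on activity, and run an S pulldown in parallel if there is spare lysate.

For a rough d, use 1 − (stimulated P/S ÷ unstimulated P/S). Give it wide bounds, since blots are semiquantitative and this strategy has little validation outside Akt. Also fit a variant in which ERK prefers S that is already free of P, which can yield the same ratio.

If docking is too brief to capture, carry both versions forward. Even a clear shift will not tell you how much output comes from that pool, so test your dose predictions independently.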